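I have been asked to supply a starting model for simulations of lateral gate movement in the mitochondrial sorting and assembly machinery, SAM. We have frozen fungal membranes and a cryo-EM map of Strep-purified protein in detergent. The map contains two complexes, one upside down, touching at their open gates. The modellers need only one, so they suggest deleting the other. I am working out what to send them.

Detergent-extracted SAM can pair artificially through exposed barrel edge strands, so these open gates may reflect the pairing. Deleting one copy would leave that doubt in the model. I need a map of single complexes.

I will repurify with 200 mM arginine in the solubilization, wash and elution buffers, then omit it for size exclusion. Before imaging, I will compare concentrated samples made with and without it by blue-native PAGE, expecting only enrichment. If pairs still dominate, I will screen additives for thermal unfolding and aggregation, then test hits from extraction onward.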